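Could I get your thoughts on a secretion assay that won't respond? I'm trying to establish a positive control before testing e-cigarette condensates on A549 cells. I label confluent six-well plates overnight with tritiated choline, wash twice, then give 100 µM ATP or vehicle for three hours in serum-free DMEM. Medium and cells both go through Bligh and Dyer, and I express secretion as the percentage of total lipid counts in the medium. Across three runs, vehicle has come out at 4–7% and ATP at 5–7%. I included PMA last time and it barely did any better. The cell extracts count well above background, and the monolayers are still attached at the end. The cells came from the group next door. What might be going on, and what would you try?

My best bet is the cells. Conventionally grown A549 have few mature lamellar bodies and often show little regulated secretion. PMA bypasses purinergic receptors, so its failure makes bad ATP or missing receptors less likely.

A high baseline could also be hiding a small response, so I'd do one diagnostic run:

- Wash three or four times, rest the cells for 30 to 60 minutes, and replace the medium before stimulating. Add agonists gently, since mechanical disturbance releases ATP.
- Compare vehicle, fresh 100 µM ATP, and 100 nM PMA plus 1 µM ionomycin at 0, 30 and 180 minutes. High counts at zero indicate carryover.
- Spin the medium at 300 g for ten minutes before extraction and measure LDH, since attached monolayers can still shed labelled membrane.

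If the combination does nothing, stop optimising this stock. Try authenticated, mycoplasma-free, low-passage A549, seeded at about 3,000 per square centimetre in low-glucose DMEM with 10% serum and assayed around day 7. Avoid holding them for weeks to mature, since basal lipid secretion per cell falls and dying cells can add background. The best day may shift with density and won't guarantee an agonist response, so compare days 4, 7 and 10. The more dependable fallback is primary rat type II cells, used within a day or so of isolation, where these agonists should at least double secretion.

When you reach the condensates, keep the LDH assay and include a matched propylene glycol/glycerol control, because membrane damage will look like secretion.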